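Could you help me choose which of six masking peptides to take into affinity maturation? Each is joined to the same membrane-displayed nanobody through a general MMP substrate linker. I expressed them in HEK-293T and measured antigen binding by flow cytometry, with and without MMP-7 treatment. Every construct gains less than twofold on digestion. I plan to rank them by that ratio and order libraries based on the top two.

Undigested binding arises from both imperfect masking and linkers already cut in culture. HEK-293T makes MMP-2, -11, -15, -16 and -17, which can unmask nearly everything, so your ranking may say little about the peptides. This varies between laboratories, so check before ordering libraries: give each candidate an equally long 3C protease linker. If background falls, repeat your ranking with the original constructs in cells deleted for all five MMPs, normalizing binding to expression. Marimastat alone is unlikely to suffice, because the cleavage it leaves would still compress your best ratios.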